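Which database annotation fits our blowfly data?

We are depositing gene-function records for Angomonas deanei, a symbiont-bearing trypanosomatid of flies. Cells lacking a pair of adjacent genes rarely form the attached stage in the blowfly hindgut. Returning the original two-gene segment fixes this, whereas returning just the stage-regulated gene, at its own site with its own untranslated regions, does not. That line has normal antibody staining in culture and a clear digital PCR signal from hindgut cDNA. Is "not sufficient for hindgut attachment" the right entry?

For now, enter "construct did not rescue; sufficiency unresolved." Your proposed wording assumes that the protein was present in the fly. Trypanosomatids can make a transcript there without detectable protein, even from a construct that behaves perfectly in culture. Support for this is limited to a little Leishmania imaging, so test your own species.

Infect flies in parallel with wild type, deletion and both restored lines. Collect hindguts while the protein is normally expressed, adding a time before attachment differs if expression has begun. Stain these cells and cultured add-back cells under identical settings. Take background from fly-derived deletion cells, identify stages by morphology, and compare intensity and percentage positive stage by stage.

Upgrade the entry to "insufficient in this background" only if the protein has the right timing and location, at levels like those of the two-gene line, ideally with equal copy number. Unstained cells of a normally positive stage cast doubt on the construct. If that stage is absent, the lack of protein could either cause or reflect the developmental block.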